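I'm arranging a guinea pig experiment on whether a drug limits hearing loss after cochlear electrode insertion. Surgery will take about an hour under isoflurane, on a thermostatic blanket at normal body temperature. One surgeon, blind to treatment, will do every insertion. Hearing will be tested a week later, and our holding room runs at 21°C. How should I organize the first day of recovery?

Differences in surgical handling would be most people's worry, but a single blinded surgeon keeps those from favoring either group.

I'd concentrate on the moment the blanket is taken away. Holding a condition constant during an injury doesn't hold it constant while the damage unfolds, and a subject whose own controls are still sluggish will follow its surroundings.

Your guinea pigs could therefore spend the early hours cold. Cooling can protect injured neural tissue, so it might reduce hearing loss in controls or change the drug's apparent benefit.

In rats, good warming during isoflurane surgery doesn't prevent a fall to around 34.5°C about 45 minutes after waking at 21°C, vehicle groups included. Thermoregulation probably takes longer to recover than consciousness does. Guinea pigs are larger, run warmer and tolerate heat poorly, so they need their own pilot.

Implant loggers in advance, and sample every five minutes until 24 hours after surgery. Start with a 37°C mat under half of each cage for six hours, leaving the other half as a retreat, and record the nearby air temperature. Compare each animal's minimum with its own preoperative range, and adjust the warming until both groups stay within theirs.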